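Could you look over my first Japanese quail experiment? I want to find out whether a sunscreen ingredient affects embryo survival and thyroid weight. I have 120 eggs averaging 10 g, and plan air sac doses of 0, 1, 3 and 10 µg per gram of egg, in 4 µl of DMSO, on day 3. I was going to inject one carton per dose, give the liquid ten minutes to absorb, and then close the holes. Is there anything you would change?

Survival counts from injected eggs combine natural losses, the compound's effects and injury from dosing. A young embryo rides on top of the yolk, so standing the egg in a carton brings it right below the DMSO. In chickens, just a few minutes in that position is said to increase deaths. Drop the ten-minute absorption period, and stop working by carton, since a slow carton could look like a toxic dose.

1. Set the eggs on their sides at about 37.5°C and 60% humidity.
2. Candle them, outline the air sacs and allocate live embryos at random. Mix the doses throughout the working order.
3. Multiply each dose by egg mass and divide by injection volume. Your solutions come to 0, 2.5, 7.5 and 25 µg/µl.
4. Put the solutions, labels, melted paraffin and a rack for horizontal eggs within reach.
5. Pick up a single egg, disinfect its blunt end, drill it and release the dose onto the intact inner membrane.
6. **Close the hole and lay the egg on its side straight away.** This should take seconds. Your notebook and the next egg come afterwards.
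7. Move the eggs, still lying down, to random incubator positions and turn them every six hours.

The warning has not been tested in a controlled comparison, and applying it to quail is an inference from their similar anatomy. Rehearse with spare DMSO-injected and untouched eggs, and candle them over the following days. If the injected eggs fare much worse, check how long they stood and whether you tore the membrane, then try less than 4 µl.

Finally, assay plasma or tissue from a few embryos at every dose. Good survival and normal thyroids could simply mean that the ingredient never crossed the membrane.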